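"Binding is unchanged, so the methyl is irrelevant." This reading tempts anyone who swaps thymine for uracil, deleting one methyl group from a protein's DNA site. But affinity can survive even when that group matters, probably because the complex rearranges. In general, a fallback conceals the worth of whatever was removed.

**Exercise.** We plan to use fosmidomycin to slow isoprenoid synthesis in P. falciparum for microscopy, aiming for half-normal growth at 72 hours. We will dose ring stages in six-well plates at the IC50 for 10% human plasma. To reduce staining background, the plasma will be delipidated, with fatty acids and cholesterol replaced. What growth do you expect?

**Solution.** The dose was calibrated where a fallback was available. Synthesis corresponds to the methyl, growth to affinity, and salvage of external prenols to the rearrangement. Unlike rearrangement, salvage depends on the medium. Depleting it should push growth well below half, leaving sicker parasites than we intended to image.

Even 10% plasma offers enough lipid, probably geranylgeraniol, to weaken fosmidomycin. Delipidation lowers the IC50 about threefold, a figure that the analogy could not supply. Titrate in the imaging medium, in twofold steps around one third of the planned dose, and use the new IC50. Do not assume that these parasites lack all outside prenols: some salvage continues in delipidated plasma, as in lipid-rich albumin medium.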